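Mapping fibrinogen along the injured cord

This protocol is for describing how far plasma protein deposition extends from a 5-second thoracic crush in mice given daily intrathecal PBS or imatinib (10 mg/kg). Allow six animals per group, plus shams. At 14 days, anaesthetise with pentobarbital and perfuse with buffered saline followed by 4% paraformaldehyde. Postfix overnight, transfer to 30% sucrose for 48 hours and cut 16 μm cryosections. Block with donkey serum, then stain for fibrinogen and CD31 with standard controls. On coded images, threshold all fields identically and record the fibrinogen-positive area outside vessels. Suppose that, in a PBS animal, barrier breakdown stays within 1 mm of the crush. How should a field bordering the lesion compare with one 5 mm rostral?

If this map came out wrong despite clean staining controls, I would look first at perfusion. Shams cannot fully reproduce the compressed or thrombosed vessels beside a crush, which may retain plasma and stain poorly for CD31, so some luminal fibrinogen could be scored as extravascular. That would modestly inflate the lesion signal without reversing the comparison. To erase the difference, processing would have to spread comparable amounts into intact tissue 5 mm away. This is unlikely, because saline clears patent vessels and fixation immobilizes the remaining protein. Widespread perfusion artefact or nonspecific binding would also appear in your shams and antibody controls.

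The other possibility is that deposition does not match the location of leakage, because protein can move or be cleared over 14 days. However, fibrinogen is large and readily converts to insoluble fibrin in injured tissue, so it tends to remain near its source. Some will have been removed, but deposits commonly persist at a lesion at two weeks. Substantial parenchymal spread 4 mm beyond the damaged zone is improbable, although I would exclude the meninges and cord surface, which contact cerebrospinal fluid.

You should see a clearly larger extravascular fibrinogen-positive area in the field bordering the lesion. The field 5 mm rostral should be near sham background, with any residual staining mostly inside CD31-positive vessels. This describes accumulated deposition, as you intend, and does not require the barrier still to be open on day 14.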